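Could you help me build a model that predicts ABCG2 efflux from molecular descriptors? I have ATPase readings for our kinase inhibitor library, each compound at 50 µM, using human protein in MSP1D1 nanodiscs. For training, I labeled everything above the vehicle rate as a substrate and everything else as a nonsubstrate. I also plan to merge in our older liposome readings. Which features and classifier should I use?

Each reading comes from a mixture of cycles: v = (1 − f) × v_empty + f × v_loaded, with f the fraction cycling with drug. Discs speed up the empty cycle, so a real substrate can land below vehicle. Your rule would call topotecan a substrate in liposomes, where it stimulates, and a nonsubstrate in discs, where it lowers turnover, probably by slowing closure. The discs have not simply maxed out, since the smaller estrone-3-sulfate still accelerates them.

Repair the labels before choosing an algorithm.

1. Change "nonsubstrate" to "unresolved", and keep the two membrane formats in separate columns.
2. Titrate representative compounds in both formats alongside vehicle, estrone-3-sulfate and the inhibitor Ko143. Confirm the directions in a fresh reconstitution.
3. Assign training labels from direct transport of each compound. Competition with a probe is insufficient.
4. Start with regularized logistic regression, treating absolute ATPase rates and fold changes as optional features.

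Evidence for the reversal is limited, and size is not a validated predictor, so do not relabel by molecular weight. Judge the model against held-out transport measurements.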